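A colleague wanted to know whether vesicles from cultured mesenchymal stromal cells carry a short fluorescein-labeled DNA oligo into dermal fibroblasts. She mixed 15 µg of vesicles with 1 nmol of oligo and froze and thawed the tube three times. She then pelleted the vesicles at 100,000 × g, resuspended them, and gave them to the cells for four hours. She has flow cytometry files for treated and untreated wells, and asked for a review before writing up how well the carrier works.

These files cannot rule the carrier out. With so little material, one ultracentrifugation after loading can remove nearly all vesicle-associated oligo signal, probably because few vesicles are recovered. Dim cells might simply have received almost nothing.

She should repeat the experiment with the free oligo left in.

1. Load the same amounts by freeze-thaw in 20 µL of Opti-MEM.
2. Transfer the entire mixture, unspun and unwashed, to about 100,000 cells in a final 250 µL of medium with vesicle-depleted serum.
3. Give control wells the full 1 nmol in the same buffer without vesicles, so both conditions contain 4 µM oligo. Include untreated and lipofected cells.
4. After four hours, wash the cells and run them.

Vesicle-dependent signal is fluorescence with loaded vesicles minus fluorescence with oligo alone. She should report it alongside the percentage of positive cells, although an excess would not prove encapsulation or cytosolic delivery.

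The evidence for the loss comes from one laboratory. Before restoring the spin, she should capture her vesicles on aldehyde/sulfate latex beads before and after it and compare their fluorescence.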